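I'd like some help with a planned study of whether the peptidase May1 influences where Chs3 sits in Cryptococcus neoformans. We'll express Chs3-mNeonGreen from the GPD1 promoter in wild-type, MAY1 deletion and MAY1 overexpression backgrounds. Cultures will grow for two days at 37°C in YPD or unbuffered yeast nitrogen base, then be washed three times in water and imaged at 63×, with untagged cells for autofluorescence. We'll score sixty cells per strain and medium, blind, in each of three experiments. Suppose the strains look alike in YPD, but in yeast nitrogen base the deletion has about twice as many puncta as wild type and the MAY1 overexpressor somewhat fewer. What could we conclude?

You could conclude that May1 influences the distribution of tagged Chs3 in a medium-dependent way, with more May1 giving fewer puncta in unbuffered yeast nitrogen base, provided the pattern holds across the three experiments.

The GPD1 promoter gave me brief pause, since an overproduced membrane protein can back up in trafficking compartments. However, all three strains use the same promoter and fusion, so they share that burden, and they look alike in YPD. Overload might raise everyone's baseline count, but it would not by itself move the count in opposite directions when MAY1 is deleted and overexpressed. That still requires an effect of May1, so your comparison stands.

The dependence on medium also makes sense. May1 is a secreted aspartyl peptidase that works best at acidic pH, and unbuffered yeast nitrogen base acidifies strongly over two days, whereas YPD stays much closer to neutral. Your result would fit May1 promoting Chs3 turnover or redistribution under acidic conditions, whether by cleaving it directly or by acting through something else.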